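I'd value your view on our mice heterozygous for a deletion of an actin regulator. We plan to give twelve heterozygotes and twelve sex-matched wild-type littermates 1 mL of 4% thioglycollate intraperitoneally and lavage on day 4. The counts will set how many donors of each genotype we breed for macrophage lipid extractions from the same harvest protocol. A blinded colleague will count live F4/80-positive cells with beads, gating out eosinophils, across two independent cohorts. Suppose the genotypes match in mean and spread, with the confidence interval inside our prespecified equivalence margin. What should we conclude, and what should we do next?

Your result would be a direct measurement of the quantity you need for breeding, namely how many live macrophages a donor yields under this protocol. With the interval inside a prespecified margin, it would be positive evidence of equivalence, and matching spreads would give no reason to allow extra animals for one genotype.

The obvious worry with an actin regulator is that altered adhesion could change the fraction of cells that washes out. Heterozygotes might recruit fewer macrophages but release them more readily, leaving the counts equal. Day 4 could likewise miss an earlier delay, and one intact allele might sustain nearly normal protein levels. All of these would limit a claim about migration or gene function. None undermines your calculation, because the extraction donors will undergo the same stimulus, timing and lavage, and any recovery bias will carry over with them.

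Counting errors seem unlikely to have manufactured the match. Eosinophils are the main F4/80-positive contaminant and you exclude them, beads give absolute numbers, and blinding and two cohorts guard against scorer bias or an unusual batch of thioglycollate. Equal cell numbers need not mean equal lipid content or composition, but that is for the extractions to determine, and I see nothing here to suggest that either genotype would need more input.

I would conclude that the genotypes give equivalent recoverable macrophage yields on day 4, within your margin. Go ahead and breed equal numbers of donors, setting the total from the cells your extractions require and the yield and variation you observed. No further experiment is needed first.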